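# Dose, storage and toxicity of WRAP5:mRNA particles

## Fresh is not necessarily gentlest

In HeLa cells, freshly mixed particles of the peptide WRAP5 and mRNA damage membranes at 2 μg mRNA per 2 mL well. Expect lactate dehydrogenase (LDH) release of about 20%, the cutoff for toxicity, and up to 40% across charge ratios 2–5. Ratio 5 particles stored already mixed at 4 °C for 30 or 90 days cause very little release at that dose and still express well. The size of the benefit and whether full potency survives are not established.

The cause is unknown. Excess free peptide might do the damage and become bound during storage. Alternatively, whole particles might stick or settle, making storage no better than a lower dose, or the gap might reflect run-to-run variation.

## Lower the dose first

Use 1 μg per well where possible. Fresh particles are nontoxic at this dose, and expression may match that at 2 μg or be lower. If you need more expression, storing the higher dose for a month is workable, though not proven better.

## Mixing, storing and transfecting

1. For charge ratio 5, use 3 nmol (6.3 μg) WRAP5 per microgram of mRNA.
2. Dilute each component to equal volumes in 5% glucose, then pipette the mRNA into the peptide. Final mRNA concentrations of 5 and 10 μg/mL give 1 and 2 μg doses.
3. Leave for 30 minutes. Use fresh, or store at 4 °C for 30 days. Reserve unmixed mRNA at −80 °C and peptide at 4 °C for comparison.
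4. Seed 220,000 cells per well in six-well plates 24 hours before transfection.
5. Add 200 μL particles to 1,600 μL serum-free DMEM on the cells. Keep serum out for four hours, because it lowers expression when present during uptake.
6. Add 200 μL fetal bovine serum, and measure expression and LDH 20 hours later.

Percent toxicity is 100 × (treated − untreated) ÷ (lysed − untreated), using 0.1% Triton for lysis.

## Where this applies

The low toxicity after storage applies to the conditions above with a roughly 1,000-nucleotide mRNA. One day of storage does not remove the toxicity. A benefit is not established for 2–29 days, other peptides or other cells.

## Choosing aged or fresh

Using the same stocks, compare aged 2 μg with fresh 2 and 1 μg on one plate and blot. If fresh 2 μg is nontoxic, skip aging. Otherwise, choose aged particles if they are nontoxic and express more than fresh 1 μg in two batches. If they fail, or you cannot compare, use fresh 1 μg.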